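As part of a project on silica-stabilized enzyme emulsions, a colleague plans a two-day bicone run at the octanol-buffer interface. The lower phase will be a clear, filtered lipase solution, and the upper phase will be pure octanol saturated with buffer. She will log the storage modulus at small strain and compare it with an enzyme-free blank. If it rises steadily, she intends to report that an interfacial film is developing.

The oil in this run contains no particles. A climbing modulus becomes ambiguous when hydrophobized silica is dispersed in the octanol, because it settles toward the interface and sediment can be mistaken for a film. That situation requires timing the deposition and checking adsorption separately. Here nothing is suspended overhead, and the enzyme is dissolved in the lower liquid. Proteins commonly adsorb and rearrange over many hours, and her blank accounts for the liquids themselves. She should run the plan as written and report a rise above the blank as film development.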